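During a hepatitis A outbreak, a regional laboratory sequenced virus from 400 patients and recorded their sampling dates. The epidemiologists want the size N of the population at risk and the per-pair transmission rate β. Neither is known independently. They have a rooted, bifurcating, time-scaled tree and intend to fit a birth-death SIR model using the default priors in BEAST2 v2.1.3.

Each infected lineage branches at rate βS, where S counts susceptibles. Early branching therefore reveals βN, while later slowing helps separate the factors. The planned fit can misplace N upward about fivefold and β downward about tenfold, for unestablished reasons.

Since plausible parameters should generate similar trees, use approximate Bayesian computation. Simulate ten trees per proposal, pruned to 400 tips. Ladderize all trees and rescale each to unit mean branch length.

Two subtrees match when their branches and descendants match, which suggests the recursion Δ = λ·exp(−d²/σ)(1 + Δleft)(1 + Δright). Here d² sums squared child-branch differences, λ = 0.35, and σ = 2. Tips and mismatched child configurations score zero.

Summing over internal-node pairs between trees gives the kernel K. Averaging K(A,B)/√[K(A,A)K(B,B)] over simulations gives k, so mean squared distance is 2(1 − k).

Weighting by exp[−2(1 − k)/τ] yields acceptance probability min(1, exp[2(k_new − k_old)/τ]) for uniform priors and symmetric proposals. Run 10,000 steps with τ = 0.01 + 0.01·exp(−0.0025t) at step t.

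This generally improves N and β, while BEAST2 estimates removal and sampling better. Results elsewhere conflict, so validate both methods on comparable simulated alignments.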